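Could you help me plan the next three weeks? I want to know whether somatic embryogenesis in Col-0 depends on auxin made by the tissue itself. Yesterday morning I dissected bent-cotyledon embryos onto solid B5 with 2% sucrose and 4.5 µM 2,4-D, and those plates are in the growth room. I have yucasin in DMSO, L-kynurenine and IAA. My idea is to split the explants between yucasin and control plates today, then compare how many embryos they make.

The usual approach is to compare inhibitor with solvent and count embryos. Its flaw appears when embryos go onto yucasin straight from dissection: they can all die, and the resulting zero looks like a developmental block even though it only reflects dead tissue. That warning comes from a single laboratory, and one day without the inhibitor avoids the problem. Your explants have been on plain induction medium since yesterday, so proceed as you intended.

1. Pour the same B5 medium, with 2% sucrose and 4.5 µM 2,4-D, containing 50, 100 or 150 µM yucasin. Keep DMSO at 0.1% in all plates, including the controls. Expect little effect from 10–20 µM when 2,4-D is present.
2. Distribute the explants among these plates today. Move the controls too, so that every group receives the same handling.
3. Record survival and growth as the cultures develop, and keep these records apart from embryo numbers.
4. On day 14, counting yesterday as day 0, transfer everything to half-strength MS with 1% sucrose and no 2,4-D.
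5. Count embryos on day 21. For further work, choose a dose that lowers yield while the tissue stays alive.
6. Test specificity on the same schedule with L-kynurenine, and by adding IAA alongside the inhibitor. Titrate both, because amounts suited to AHL15-induced cultures without 2,4-D come from a more sensitive system.
7. If you also want to locate the affected stage, repeat with a WOX2 reporter and image on days 5–9. Signal that appears and then fades points to a failure to maintain embryo identity.

Fewer embryos on living, growing explants can be read in the ordinary way, as support for a role of auxin biosynthesis. Leave open whether initiation needs it, since residual synthesis or auxin made since yesterday could contribute.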